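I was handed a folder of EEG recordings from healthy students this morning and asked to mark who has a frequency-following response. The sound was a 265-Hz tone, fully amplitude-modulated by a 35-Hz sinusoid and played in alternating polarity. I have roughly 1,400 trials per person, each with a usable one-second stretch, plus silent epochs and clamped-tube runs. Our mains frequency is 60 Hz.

I should start with what the sound contains. Modulation puts sidebands at 230 and 300 Hz, and phase locking to either counts as a response. They are 6 dB weaker than the carrier, yet a normal listener can show a sideband peak with nothing detectable at 265 Hz. Scoring only the carrier would lose that person.

I must discard 300 Hz because it is a mains harmonic. That fixes my targets at 230 and 265 Hz for everyone, before I open any files.

I will subtract the two polarity averages, transform the unpadded second, and divide each target's power by the mean of 20 nearby bins, skipping mains and other response frequencies. Using F(2, 40) at 0.05/2, I need either ratio to exceed 4.05. I will note which passed, and review noise and trial counts before writing "not detected."

I expect few extra responders, and evidence on how many is thin. Running the whole rule on equally many silent epochs will estimate my false positives, while the clamped runs will check for leakage.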